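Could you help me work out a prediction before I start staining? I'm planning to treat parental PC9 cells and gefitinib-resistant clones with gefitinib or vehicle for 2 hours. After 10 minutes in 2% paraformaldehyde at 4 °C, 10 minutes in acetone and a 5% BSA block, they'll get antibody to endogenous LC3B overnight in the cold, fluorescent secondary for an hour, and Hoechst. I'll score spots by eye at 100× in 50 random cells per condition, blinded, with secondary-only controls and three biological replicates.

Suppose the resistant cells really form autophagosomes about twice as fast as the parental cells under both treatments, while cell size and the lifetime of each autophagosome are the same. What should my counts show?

Let's start with what a fixed cell records. The number of autophagosomes present is their formation rate multiplied by their lifetime. If we double the rate and keep the lifetime, we double the number, and equal cell size means we sample a comparable share of each cell. We don't need a lysosomal block to see that difference.

Now imagine we find equal counts although the secondary-only controls are clean. Those controls can't reveal lost antigen, so we work back to fixation. Ten minutes in cold 2% paraformaldehyde is a light fix, and acetone extracts lipids, while LC3-II is held on membranes by a lipid anchor. Could we wash the spots away? Acetone also precipitates proteins in place, and LC3 puncta generally survive organic solvent fixation. Moderate losses would affect both lines and largely preserve their ratio. To erase the difference, we would have to lose so much that nonspecific specks dominated, which is unlikely with a working LC3B antibody.

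The other step those controls can't check is counting, because crowded spots merge. At 100× we resolve roughly a quarter of a micrometre, and autophagosomes are roughly half a micrometre to a micrometre across. A few to a few dozen spots spread over a hundred or more square micrometres of cytoplasm should mostly remain separate, provided we focus through each cell. Some clustering near the nucleus could trim the highest counts, but it would hardly hide a doubling.

So we should count about twice as many LC3B puncta per cell in the resistant clones as in parental cells, under both vehicle and gefitinib. For illustration, five per parental cell would correspond to about ten per resistant cell. Your supposition doesn't fix whether gefitinib itself raises the counts, but the ratio within each treatment should stay near two.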